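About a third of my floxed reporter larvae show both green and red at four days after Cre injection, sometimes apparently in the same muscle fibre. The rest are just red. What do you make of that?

My best bet is incomplete recombination in that third, assuming your reporter switches from green to red. Muscle fibres make this look odd because fast fibres are multinucleate. One recombined nucleus and one unrecombined nucleus share cytoplasm, giving a fibre with both colours. The entirely red larvae show that the Cre works, so the likely variable is dose or timing. Inject into the cell at the early one-cell stage, recalibrate the drop regularly, and try up to twice the dose if survival is good. If you are using TAT-Cre protein, aim for roughly 1 to 2 ng, depending on the lot, since below that even a slightly small drop can leave a larva mosaic.

The next possibility is more than one reporter copy, with only some recombined. That is particularly plausible if these came from an incross or a line with several insertions. Outcross to wild type and count carriers. About half suggests a single locus in a heterozygous parent, although it does not exclude a tandem array.

Leftover GFP is the third candidate. It is stable for days, so maternal protein, or protein made before a late excision, can persist in recombined cells. Maternal carryover should affect the clutch fairly evenly, which fits your split less well unless you pooled clutches. Using a reporter father and a wild-type mother removes it.

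The quickest way to separate these is to look at mononucleate cells, such as skin, in a few double-coloured larvae, provided your promoter is active there. Distinct green-only and red-only cells mean mosaicism. Both colours within single cells suggest multiple copies or leftover protein. Reimage the same fish at six or seven days with identical settings, since leftover GFP should fade while an intact copy stays bright. Use sequential confocal sections, because overlapping fibres can look like one under a stereoscope. If it remains unclear, PCR for the unrecombined allele in both groups.

For experiments needing complete recombination, use the red-only larvae, which you already have in good numbers. If better injections do not shift the proportion, move to a single-copy reporter or a ubiquitous Cre driver, used as the mother so that Cre is already in the egg.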